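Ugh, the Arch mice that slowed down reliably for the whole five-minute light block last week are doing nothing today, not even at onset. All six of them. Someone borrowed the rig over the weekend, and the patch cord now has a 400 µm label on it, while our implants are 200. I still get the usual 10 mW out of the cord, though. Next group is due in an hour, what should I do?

Swap back to a 200 µm patch cord, matching your implants' numerical aperture. A 200 µm core has a quarter of the area of a 400 µm core, so your mice are probably getting about a quarter of their usual light. The meter still reads 10 mW because the loss happens at the implant junction.

Ask the borrower for your cord, or find a spare. Clean the ends, use a fresh sleeve, and reset to 10 mW, since the laser coupling will change. Then measure through an unused implant, expecting roughly 7 to 9 mW. Check that the wavelength, continuous mode and trigger settings are still yours, and try one of today's mice briefly. If it slows at onset, run the next group.

If you can't find a cord, I'd postpone. About 40 mW from the big cord could compensate, but the spilled light makes a bright cue and can warm the junction. I'd only do that for a session that can't move, with the junction shielded, output verified through a spare implant, and controls treated identically.

Log today's six sessions as an equipment fault and rerun them another day, as the mice are very likely fine. Once your cord turns up, keep it in your own drawer with a test implant.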